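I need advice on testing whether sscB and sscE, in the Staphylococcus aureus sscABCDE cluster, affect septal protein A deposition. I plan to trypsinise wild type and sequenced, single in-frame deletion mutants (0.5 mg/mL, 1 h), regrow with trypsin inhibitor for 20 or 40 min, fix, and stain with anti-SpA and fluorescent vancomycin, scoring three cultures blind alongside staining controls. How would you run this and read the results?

Protein A is secreted at the septum, linked to lipid II by sortase A, and incorporated into the cross wall. Trypsin removes the old exposed protein, so staining after regrowth reports newly displayed material. Along that route, protein can remain in the membrane, escape into the medium or stay buried in an unsplit septum.

Reduced synthesis or anchoring could therefore resemble mistargeting. This matters if total signal falls enough to make septal bands hard to score, but simple dimming should not create a peripheral pattern. Wall, membrane and supernatant blots would resolve a dim mutant.

Antibody access is the other concern, because cross-wall protein becomes exposed as daughters separate, whereas vancomycin can reach closed septa. A substantial separation delay could reduce staining despite correct deposition. The two time points and the vancomycin channel should reveal such a delay, so it need not undermine the design.

The plan can run as proposed. Use matched mid-exponential cultures, wash out trypsin, confirm stripping with a time-zero sample, and fix promptly at 20 and 40 minutes. Include a spa deletion among the staining controls, since Sbi also binds IgG. Compare cells at matching division stages, recording the fraction with cross-wall SpA, the cross-wall-to-peripheral intensity ratio and total intensity. The 20-minute sample best reports targeting, as further division spreads the label by 40 minutes. Wild-type patterns indicate no detectable requirement under these conditions. A lower ratio at matched stages, rescued by complementation, supports a direct or indirect role in septal deposition. Uniform dimming or delayed recovery instead points to supply, anchoring or growth.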